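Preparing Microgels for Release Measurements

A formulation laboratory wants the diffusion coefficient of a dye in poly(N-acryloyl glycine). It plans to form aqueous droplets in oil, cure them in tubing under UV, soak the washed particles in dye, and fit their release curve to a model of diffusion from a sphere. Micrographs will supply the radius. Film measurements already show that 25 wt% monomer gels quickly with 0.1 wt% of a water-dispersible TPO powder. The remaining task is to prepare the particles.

Release time scales with radius squared, so a threefold range of sizes produces a ninefold range of times, and fitting one radius gives a misleading coefficient. Uniformity depends strongly on the initiator powder, which is 5% TPO and 95% Brij 58 surfactant. A loading of 0.1 wt%, harmless in films, can lower interfacial tension enough to replace regular dripping with jetting. Prepare the particles as follows.

1. Hold the monomer at 25 wt%, near pH 3 and free of calcium. Dilution and higher pH slow gelation, while calcium encourages satellite droplets.

2. Reduce the powder tenfold at a time, using photorheology to find the lowest loading that gels dependably. This choice matters most. Lacking a screen, use 0.001 wt% of whole powder. Disperse 10 mg in 10 g of water and include 10 mg of this stock in each gram of aqueous phase.

3. Allow at least ten film gel times under UV, beginning near 20 minutes. The illuminated volume must equal total flow multiplied by exposure, so 3.0 mL/h calls for 1.0 mL of FEP tubing.

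4. Establish steady dripping, trying 60 µL/h of aqueous phase against 2400–3600 µL/h of oil.

5. Size about 100 particles in oil and confirm conversion by FTIR. Require a standard deviation below 10% of the mean diameter. Treat debris or turbidity with longer exposure before considering more powder. Small, scattered sizes call for less powder or slower flow, and fused particles suggest that droplets merged before setting.

6. Measure the swollen radius of an accepted batch in the release medium, and use that radius in the fit.

These settings rest on one device. The surfactant's role is inferred, and the loading at which uniformity fails is unknown, so inspect the nozzle after any increase. A weak lamp or heavy oxygen ingress may make an increase necessary.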